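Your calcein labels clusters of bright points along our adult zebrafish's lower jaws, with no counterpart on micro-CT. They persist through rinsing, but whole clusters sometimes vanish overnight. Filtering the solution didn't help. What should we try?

The likeliest explanation is dye retained by breeding tubercles, small keratinized skin structures that form a disc and a row on each side of the lower jaw in both sexes. Their dead cap cells have leaky membranes and take up calcein. They are unmineralized and shed their caps periodically, particularly after spawning, which would explain both the negative micro-CT and whole clusters disappearing overnight. That would be normal anatomy, and a new batch of calcein is unlikely to change it.

1. Examine an anesthetized, stained fish under oblique white light, then switch to fluorescence without moving it. Points that coincide with small cones or rough pads on the skin are the quickest confirmation, and a side view helps. A vanished cluster should take up dye again after roughly one to two weeks. Check the males' pectoral fin rays too, which also carry tubercles.
2. Take a short confocal stack. Tubercle signal should form hollow cones at the skin surface, separate from the bone beneath. Image an unstained fish at the same settings too, since keratin can autofluoresce.
3. If there are no cones, consider dye held in mucus or damaged skin. These patches tend to be irregular, and mucus usually lifts with a gentle stream from a pipette. Handle the fish gently, check that the bath is near pH 7.2, and give three 10 minute rinses.
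4. If the points form regular rows of tiny rosettes, check for neuromasts with DASPEI in a separate fish, as its emission overlaps calcein's. These fit less well because they do not normally vanish overnight.

If they are tubercles, keep your staining protocol and exclude the surface signal in each stack before making projections or measuring bone. Subtracting a baseline image will not work, because the signal comes and goes. Apply the same rule to every fish and record sex and spawning dates, so that tubercles do not masquerade as a treatment effect. Avoid scraping them off, which injures the skin.

For widefield imaging, where depth is hard to separate, measure bone and background away from every area that carries tubercles at any session, stained or not, with a margin for their glow. At the endpoint, removing the skin from the dissected jaw will give you the cleanest bone signal.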